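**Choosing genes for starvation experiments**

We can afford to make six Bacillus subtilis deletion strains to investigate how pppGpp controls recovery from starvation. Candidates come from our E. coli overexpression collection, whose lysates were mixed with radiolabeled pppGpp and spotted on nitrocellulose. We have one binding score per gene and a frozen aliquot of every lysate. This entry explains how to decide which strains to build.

1. Rescreen every lysate with 100 µM unlabeled GTP before choosing. GTP-binding proteins also capture pppGpp and can obscure selective binders, which retesting only existing hits cannot recover.
2. Calculate Z = (fraction bound − plate mean)/plate standard deviation separately for each condition, because GTP changes the background.
3. Keep wells above 2.5 in either pass, since GTP also suppresses real targets that bind both nucleotides.
4. Inspect raw fractions and confirm binding with purified protein before building strains. Narrower spread alone raises Z, and evidence for how many targets this adds is thin.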